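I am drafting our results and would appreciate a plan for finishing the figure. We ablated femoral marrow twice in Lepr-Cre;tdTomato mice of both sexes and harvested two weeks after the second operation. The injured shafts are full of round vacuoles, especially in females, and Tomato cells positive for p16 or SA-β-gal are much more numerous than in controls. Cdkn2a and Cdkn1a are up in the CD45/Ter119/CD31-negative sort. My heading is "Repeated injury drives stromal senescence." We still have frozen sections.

Those round vacuoles are probably adipocytes, which inherit Tomato from their stromal precursors. After repeated ablation, expect them to carry most of both markers. Your sort contains mixed cells and few mature adipocytes, so its transcripts cannot tell you what stained.

Use the remaining sections to pair each marker with perilipin and LepR staining. Follow positive nuclei through z-stacks, since a fat cell's nucleus can pass for its stromal neighbor's. Then divide Tomato cells into adipocytes, perilipin-negative LepR-positive stroma, and others.

Give the figure three panels, with one point per mouse and the sexes apart. Show each type's number per marrow area, its percentage of all marker-positive Tomato cells, and the percentage of that type staining positive. Your heading needs at least an increase in that last measure for stroma. If available, check separate p16-creER reporter mice, giving tamoxifen two days before harvest.

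My expectation rests on limited evidence, so let your counts decide. If they agree, write "Repeated injury increases senescence-associated markers mainly in Lepr-lineage adipocytes." A senescent stromal minority remains possible.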